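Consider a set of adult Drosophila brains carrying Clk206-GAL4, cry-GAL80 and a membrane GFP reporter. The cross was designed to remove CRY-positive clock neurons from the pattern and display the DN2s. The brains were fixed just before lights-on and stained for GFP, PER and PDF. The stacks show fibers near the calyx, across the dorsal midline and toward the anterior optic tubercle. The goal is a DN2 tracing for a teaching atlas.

A cell makes GFP when enough GAL4 remains unblocked. Let P be the parent driver's cell types and S those actually silenced. The image contains the arbors of P minus S.

Reading everything as DN2 assumes that S includes all CRY-positive types. However, repression probably depends on each cell's balance of GAL80 and GAL4, which CRY expression does not reveal. In this genotype, expect the fifth LN to be silenced while s-LNvs and DN1as stay labeled. Thus a type enters S only when counterstained brains show it without GFP. Identify somata by position and PER, since a DN2 can be weakly CRY-positive.

It follows that candidate DN2 fibers equal all labeled fibers minus the other labeled types' arbors. Set aside the PDF-positive s-LNv tract ascending from the accessory medulla. Then set aside DN1a branches around the calyx, in the posterior lateral horn and, when visible, descending beside that tract.

This subtraction requires distinguishable anatomy, so inseparable overlaps stay unassigned and the remainder needs confirmation with cleaner, independently checked drivers. Expect a midline-crossing branch and an anterior branch that stops short of the tubercle.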